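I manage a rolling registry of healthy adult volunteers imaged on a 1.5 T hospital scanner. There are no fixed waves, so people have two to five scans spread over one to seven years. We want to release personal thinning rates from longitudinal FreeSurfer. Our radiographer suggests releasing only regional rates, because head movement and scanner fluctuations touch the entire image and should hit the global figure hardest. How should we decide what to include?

Keep global thickness as a candidate. Image-wide errors do survive averaging, but so does the thinning that regions share. Local error and local thinning both shrink, which usually leaves the global rate around the middle of the regional ranking or a little higher.

For each measure, estimate slope variance S in comparable people with at least four visits across more than four years, using percent annual change after removing nonlinear age, sex and scanner effects. Estimate error E by halving the variance of percentage differences between scans days to weeks apart, including some from your machine.

Because schedules vary, calculate T = Σ(t − mean t)² for each volunteer, with t in years. Reliability for that schedule is S/(S + E/T). Scheduling changes its size greatly, but the order of measures depends only on S/E.

That order is unstable across datasets, so substitute S and E from other cohorts before excluding anything. For volunteers with three or more visits, check E/T against their squared slope standard errors. Release rates with their reliabilities, and flag short follow-ups.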